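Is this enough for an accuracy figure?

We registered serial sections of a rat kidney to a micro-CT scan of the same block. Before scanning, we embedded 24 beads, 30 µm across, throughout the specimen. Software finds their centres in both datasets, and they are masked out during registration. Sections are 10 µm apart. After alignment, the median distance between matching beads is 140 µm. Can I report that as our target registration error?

Yes, you can. For each bead, map its section coordinates into the CT volume and take the 3D distance to its CT centre in micrometres. Report the median and the full distribution, along with the section spacing and how the centres were found.

This kind of figure needs more care when the targets are anatomical points picked by a person. The distance then includes that person's error in choosing the spot and the section, which can be several times the error of the registration. In that case, you would give both the person and the algorithm a simulated stack with known transforms and score them separately.

Your targets are independent fiducials. Nobody has to judge where a structure lies, and both the bead size and the section spacing are small compared with 140 µm. Because the beads were masked, the algorithm also had no chance to fit them directly. A simulated stack would add little, so go ahead with your figure, and include an overlay showing where the largest distances occur.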